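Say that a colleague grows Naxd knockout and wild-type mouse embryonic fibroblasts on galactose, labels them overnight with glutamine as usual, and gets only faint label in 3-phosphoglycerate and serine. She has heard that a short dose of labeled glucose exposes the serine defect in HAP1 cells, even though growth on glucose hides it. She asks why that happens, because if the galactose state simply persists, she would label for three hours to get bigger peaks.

The reason isn't known. The pulse may be too short to reverse galactose adaptation, but nobody has shown that, so it cannot justify three hours or guarantee success in fibroblasts.

Her glutamine run leaves too little precursor label for a clear comparison. She should try [U-¹³C₆]glucose for 10 and 30 minutes alongside unpulsed wells, measuring pools and the natural-abundance-corrected M+3 share of M+0 through M+3. If 3-phosphoglycerate labels well and equally in both lines, and phosphoserine and serine labeling agree with the unpulsed pools, she should adopt the pulse and keep it within 30 minutes.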